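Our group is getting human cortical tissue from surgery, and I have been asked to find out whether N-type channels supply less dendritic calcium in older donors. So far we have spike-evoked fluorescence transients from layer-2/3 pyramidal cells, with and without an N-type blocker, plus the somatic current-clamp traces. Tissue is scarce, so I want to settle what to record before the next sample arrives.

Ordinarily I would compare 1 − drug/control across ages, but that mixes channel loss with any change in the dendritic spike. In mouse layer-5 proximal dendrites, N-type block weakens BK potassium current, broadens the spike and raises calcium, whereas T-type blockers can shrink the spike. Human dendrites may lose calcium under N-type block, but that evidence is thin and labs differ. I have to check in both age groups.

I will therefore reserve 8–10 cells per group for JPW1114 voltage imaging at 20 kHz, matching the calcium site and drug delivery. I will compare heights, align peaks, and assess drug minus control against prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms afterwards.

Early widening or increased calcium means retesting with 1 μM iberiotoxin already present. Then 1 − (both drugs)/(iberiotoxin only) gives me an estimate for the broadened spike. A shrunken spike means leaving the share open and trying a chemically different blocker. I will compare ordinary N-type shares across ages only if block is selective and the local spike holds steady in both groups.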